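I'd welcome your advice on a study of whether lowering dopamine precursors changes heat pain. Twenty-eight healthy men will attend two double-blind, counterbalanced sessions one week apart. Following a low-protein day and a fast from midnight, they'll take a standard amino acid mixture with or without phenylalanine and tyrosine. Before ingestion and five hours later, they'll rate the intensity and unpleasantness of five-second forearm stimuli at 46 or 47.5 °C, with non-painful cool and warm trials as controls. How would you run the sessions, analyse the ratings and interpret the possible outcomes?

The depleting mixture stimulates protein synthesis, drawing down circulating phenylalanine and tyrosine, while its other large neutral amino acids compete with them for entry into the brain. Precursor availability is lowest at roughly four to six hours, so your second test is well timed to catch a partial reduction in dopamine synthesis.

Run both sessions at the same time of day, with the same experimenter and no protein during the wait. Familiarise participants with the two scales, randomise temperatures, repeat each several times, and rotate forearm sites to limit sensitisation. At both time points, record mood and nausea and draw blood to confirm a fall in the ratio of tyrosine plus phenylalanine to competing amino acids. Fasting and repeated testing could shift ratings over five hours, but both sessions share them, so they should cancel.

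Analyse intensity and unpleasantness separately, using mixed models with mixture, time, temperature and session order, and participant-level random intercepts and slopes. The key test is the mixture-by-time interaction. Twenty-eight men give roughly 80% power for a paired standardised effect of 0.55.

Higher ratings confined to painful trials would suggest that dopamine normally restrains heat pain, and lower ratings would suggest that it facilitates it. A change in unpleasantness alone points to an affective role, while similar changes in cool and warm trials suggest a general sensory or rating effect. A null result with confirmed depletion and narrow confidence intervals would mean that this modest, acute reduction has little effect on brief heat pain in healthy men.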